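Genome assembly is meant to rebuild a chromosome from fragments. With short, unpaired reads, a bacterial assembly can reach nearly full length and still lack many transfer RNA genes. They sit in repeats longer than a read, which drop out however deeply you sequence.

Now consider locating transposons in plants by PCR. Every insertion has two ends, present in equal numbers, yet one may yield abundant reads and the other none, probably because local sequence affects amplification and alignment. In both fields, a low count can reflect how recoverable a sequence is as much as how common it is.

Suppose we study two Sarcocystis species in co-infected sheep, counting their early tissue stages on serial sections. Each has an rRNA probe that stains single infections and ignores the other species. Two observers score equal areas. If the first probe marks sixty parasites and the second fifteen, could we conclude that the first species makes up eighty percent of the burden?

Think of the second species as the missing genes, or the silent end of the insertion. Its probe might simply find it less often, and then eighty percent is too high. Both observers would agree, because neither counts what hasn't stained. We know that in birds with mixed Plasmodium infections, probes that satisfy these controls can leave parasites unlabelled. In sheep, that gives us grounds for a test.

So, for every specimen, stain the section between the two with a genus-wide probe. If it marks about seventy-five, within the scatter of repeat sections, eighty percent is reasonable. But imagine it marks 150. You then report forty percent first species, ten percent second, and fifty percent unassigned. Assuming only these two are present and the genus probe detects them equally, the first could account for anything from forty to ninety percent. Call it predominant only when that lower figure is clearly above half.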